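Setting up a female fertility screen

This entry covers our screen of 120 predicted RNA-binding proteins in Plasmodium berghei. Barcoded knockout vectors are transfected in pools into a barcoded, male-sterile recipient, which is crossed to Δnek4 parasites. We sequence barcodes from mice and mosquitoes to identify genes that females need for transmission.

1. Choose Δhap2 as the recipient. Normal blood growth does not establish neutrality after fertilization: the Δmap2 barcode tends to become underrepresented and unpredictable in mosquitoes.
2. Pilot the whole cycle, because evidence for this choice is slim. Take blood from day 5 after transfection, once selection has cleared untransfected parasites, then midguts about 12 days and glands 21 days after feeding.
3. Divide recipient barcode reads by recipient plus target reads in every sample. Exactly two barcodes per mutant should yield 50%. Change recipients if mosquito samples fall short or vary more than blood, since the background may be distorting the screen.
4. Once the line passes, use about 30 mutants per pool and four replicates of about 50 mosquitoes. Each mosquito contributes only around 20 oocysts.
5. Score targets against the blood meal, omitting recipient reads from totals so that their loss cannot inflate scores.
6. Verify depletion of known transmission mutants and confirm hits clonally, because normalization cannot remove interactions. Unchanged targets may simply have been rescued by the male allele.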